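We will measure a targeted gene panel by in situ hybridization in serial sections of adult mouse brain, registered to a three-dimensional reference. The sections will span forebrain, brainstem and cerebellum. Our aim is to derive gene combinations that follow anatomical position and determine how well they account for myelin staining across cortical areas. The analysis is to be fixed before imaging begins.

Registration gives each tissue bin an expression profile and three coordinates, and partial least squares derives its gene weights from whichever bins are included. Masking to cortex first therefore alters the cortical gradients. In the adult human Allen atlas, such masking weakens their account of myelination, but this is not established in mice. We will run whole-brain and cortex-only fits, predicting coordinates from expression with identical processing and three components each. After averaging cortical scores and staining within the same areas, we will regress staining on each trio and adopt whichever explains more variance.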